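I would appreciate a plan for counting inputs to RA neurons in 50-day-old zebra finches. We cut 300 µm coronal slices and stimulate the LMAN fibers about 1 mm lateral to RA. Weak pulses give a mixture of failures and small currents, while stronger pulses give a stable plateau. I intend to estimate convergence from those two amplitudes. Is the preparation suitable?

Yes, your preparation suits this pathway. Input counts suffer when the blade cuts across the axons being stimulated. In RA, that is a concern for HVC fibers in straight parasagittal slices, where tilting the hemisphere by about 26° may preserve more of them. You are stimulating LMAN fibers, which approach from the lateral side, and coronal slices are the usual choice for those. Keep your plane and electrode position.

Block fast inhibition, and use the same holding potential and solutions for both amplitudes, bearing in mind that LMAN currents are largely carried by NMDA receptors. Lower the stimulus until 25–75% of trials fail, then average the successes to obtain the single-fiber current. Next, raise it to the plateau and confirm that a threefold increase recruits nothing further.

Divide each neuron's plateau by the mean single-fiber current from birds of the same age. State that the calculation assumes currents add linearly, and that any slice gives a lower bound on convergence in the intact bird.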